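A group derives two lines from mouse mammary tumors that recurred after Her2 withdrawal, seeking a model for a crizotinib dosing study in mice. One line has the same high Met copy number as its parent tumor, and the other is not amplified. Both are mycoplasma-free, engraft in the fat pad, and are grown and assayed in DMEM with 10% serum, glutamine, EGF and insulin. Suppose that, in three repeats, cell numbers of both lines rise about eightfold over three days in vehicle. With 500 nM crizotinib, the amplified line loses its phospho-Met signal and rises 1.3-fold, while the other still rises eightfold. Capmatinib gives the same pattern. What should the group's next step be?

An eightfold rise in three days means three doublings, so both lines are growing well and at the same pace. With crizotinib, the amplified line manages less than half a doubling, while the other still completes three. That is a large difference, reproduced three times, and unequal baseline growth cannot explain it.

Could 500 nM simply be toxic? The unaffected line argues against that. Crizotinib also inhibits ALK, ROS1 and other kinases, so another target is conceivable, but phospho-Met disappears and the much more selective capmatinib gives the same pattern. Met dependence is the straightforward explanation, and a genetic knockdown would be unlikely to change the decision.

The medium deserves a thought, because EGF, insulin and serum can supply signals that bypass an inhibited receptor. That would tend to hide sensitivity, however, and the amplified line responds despite them. They might conceal a slight Met contribution in the other line, but that would not affect which line to choose as the responder. There is no reason to repeat the work in stripped-down medium.

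Nor is there much sign that culture has spoiled the model. The amplified line retains its parent tumor's copy number, both lines are free of mycoplasma, and both engraft. The 1.3-fold rise could reflect either arrest or a balance of division and death, so it does not promise tumor shrinkage, but growth inhibition is enough for a dosing study.

What remains unknown is whether tolerated doses suppress Met for long enough inside a tumor. Further work in dishes cannot settle that, and it is precisely what the mouse study is for.

The group should proceed to the crizotinib dosing study with the amplified line in the fat pad, randomizing mice with established tumors to vehicle or a range of doses. I would include the unamplified line at vehicle and top dose as a specificity control, and measure tumor phospho-Met after dosing to connect growth with target inhibition. I am very confident that the amplified line depends on Met in culture, and reasonably confident that its tumors will respond.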